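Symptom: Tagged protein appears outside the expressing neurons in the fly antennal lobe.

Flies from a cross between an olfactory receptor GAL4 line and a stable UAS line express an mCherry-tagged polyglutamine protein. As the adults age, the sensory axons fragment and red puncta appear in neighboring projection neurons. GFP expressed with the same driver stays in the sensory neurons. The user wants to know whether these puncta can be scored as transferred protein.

Assessment: Transfer is the appropriate working interpretation.

A similar picture is misleading when the damaging protein is delivered by an adeno-associated virus. In that setting, particles freed from degenerating terminals may enter the target cells and direct new synthesis there. A clean GFP control offers no reassurance, because GFP alone never breaks the terminals open.

These flies inherited their construct through a cross. Their axons hold no vector particles, so fragmentation cannot transduce anything, and controls for released virus are unnecessary.

Action: Continue with routine scoring.

1. Confirm, as for any driver, that expression remains restricted at the ages examined.
2. Outline projection neurons with an independent marker.
3. Collect confocal stacks at fixed settings, and accept only puncta enclosed by that outline in all three dimensions.
4. Count blind, treating each fly as one replicate.
5. Compare with age-matched flies expressing a short polyglutamine tract.

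Report the excess as protein transferred to projection neurons, and describe the condition of the sensory axons alongside it.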